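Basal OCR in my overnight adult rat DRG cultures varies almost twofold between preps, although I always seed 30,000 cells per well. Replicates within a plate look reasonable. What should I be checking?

My best bet is that your 30,000 cells contain a different number of neurons each time. Neurons are a minority in adult DRG suspensions, but they are so much larger than glia that they probably supply most of the OCR in an overnight culture. A shift from 10% to 20% could therefore nearly double your signal while leaving replicates tight.

Fix your next plate after the run, stain for NeuN or beta III tubulin plus Hoechst, and plot basal OCR against neurons per well across preps. If they track, seed by neuron count, counting the large, round, phase-bright somata, and normalise to the stained count.

If they don't, check these next:

- Neuron size and health may differ, since large neurons are easily lost during trituration. Keep spinal levels, enzyme lot and digestion time constant, and record soma diameters.
- Myelin debris may be inflating your counts. Spin through 15% BSA and count with acridine orange and propidium iodide.
- Assay conditions may be drifting. Standardise hours since plating, use fresh medium at pH 7.4, and allow 45 to 60 minutes without CO2.

Meanwhile, look at your existing traces after subtracting non-mitochondrial OCR. Similar fold responses to oligomycin and FCCP suggest cell number or composition, whereas weak responses in the low preps suggest damage. If some spread remains, run comparison groups on the same plate and include prep as a blocking factor.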